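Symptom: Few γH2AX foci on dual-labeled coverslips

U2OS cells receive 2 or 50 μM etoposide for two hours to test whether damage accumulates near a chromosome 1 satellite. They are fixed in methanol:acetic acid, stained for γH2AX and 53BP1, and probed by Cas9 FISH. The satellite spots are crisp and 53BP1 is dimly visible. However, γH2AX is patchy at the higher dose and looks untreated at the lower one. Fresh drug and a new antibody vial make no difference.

**Likely cause:** The acid removed histones before the antibody arrived, so replacing reagents cannot help. Residual 53BP1 does not rule this out.

**Remedy:** Prepare new coverslips, and delay the acid until staining is over. Bound label survives it without crosslinking.

1. Use prechilled 100% methanol for 5 minutes at −20°C, followed by PBS and 1% BSA.
2. Apply primaries overnight at 4°C, then Alexa Fluor 488 and 555 secondaries for one hour at room temperature.
3. Transfer to fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C.
4. After three PBS washes, perform nickase binding, helicase unwinding and hybridization at 37°C.

**What to expect:** Focus numbers should approach those of ordinary methanol fixation. Contrast and γH2AX–53BP1 colocalization may be lower, so reset thresholds and keep comparisons within this protocol.

**Confirmation:** Outcomes vary among labs, and the supporting counts are limited and stop short of FISH. Run methanol-only, acid-first and acid-last coverslips at 0, 1, 10 and 100 μM etoposide. Acid-last should match methanol-only, both before and after hybridization.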